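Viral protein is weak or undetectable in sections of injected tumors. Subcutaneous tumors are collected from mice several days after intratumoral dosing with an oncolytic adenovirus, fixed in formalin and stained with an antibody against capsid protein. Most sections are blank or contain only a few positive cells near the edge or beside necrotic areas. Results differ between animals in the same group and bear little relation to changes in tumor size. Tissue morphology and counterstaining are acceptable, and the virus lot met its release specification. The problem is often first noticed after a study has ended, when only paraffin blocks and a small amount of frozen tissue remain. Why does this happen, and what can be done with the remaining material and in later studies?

The likeliest cause, if these are mouse tumors, is that little capsid is being made. Human adenovirus can enter mouse cells and express early genes, but late protein production is usually poor. Tumor responses may instead reflect immunity, explaining the weak correlation.

Next comes uneven delivery and sampling, the leading suspect in human xenografts. Virus stays near the needle track or leaks out, and infected cells may be cleared before collection. Overfixation or inadequate retrieval can also hide antigen despite good morphology.

First, stain an identically processed pellet of infected A549 cells alongside uninfected cells. If it is weak, compare pH 6 and pH 9 retrieval or change antibody. If it works, cut tumor levels about 200 micrometers apart and stain adjacent sections for E1A and hexon. E1A without hexon suggests abortive infection, while occasional double-positive patches suggest sampling. RNA in situ hybridization is a good fallback. Use the frozen tissue for viral genome qPCR and early and late transcripts, remembering that DNA alone may be residual inoculum.

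In later studies, confirm virus production in the cell line first, inject slowly along several tracks, and collect satellite tumors on days 1, 3 and 7 with a nonreplicating control. Ink the injection site, bisect through it, fix half for 24 hours and freeze the rest.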